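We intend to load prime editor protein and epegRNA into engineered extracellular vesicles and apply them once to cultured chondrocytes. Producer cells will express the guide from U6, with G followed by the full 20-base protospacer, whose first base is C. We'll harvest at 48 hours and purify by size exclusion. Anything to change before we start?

Best answer: Notice that the cargo is tailored to suit the cells making it, while the cells using it can't make more. Such compromises can go unseen amid abundance and become expensive when every molecule counts.

Your leading G helps transcription, but it probably also weakens the guide's association with the editor. The vesicles might deliver fewer working complexes, making a sound carrier look useless.

With virus-like particles, lengthening the spacer this way can reduce prime editing about three- to fivefold at some targets. For vesicles it's only a suspicion, but you can test it. Build two 20-nucleotide spacers, one keeping the native C and one swapping it for G, and make sure the backbone doesn't append another. Produce them in parallel with your 21-mer, apply replicated dilutions matched for vesicle number, and sequence around day three. If either shorter spacer edits better below saturation, use it.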